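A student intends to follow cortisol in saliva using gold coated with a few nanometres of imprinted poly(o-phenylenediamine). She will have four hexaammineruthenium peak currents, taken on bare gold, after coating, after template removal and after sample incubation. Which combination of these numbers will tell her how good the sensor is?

Call the successive currents A, P, E and R. Deposition produces the fractional drop 1 − P/A, whereas incubation produces S = 1 − R/E. These share no measurement, so excellent initial blocking can coexist with no cortisol response.

S also includes any soaking and nonspecific effects. Evidence for imprinting therefore lies in two margins: S minus its cortisol-free value, and S minus its non-imprinted value.

Both margins can depend on the probe. She should measure them with hexaammineruthenium, ferrocenedimethanol and ferricyanide, then choose whichever makes both most clearly positive.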